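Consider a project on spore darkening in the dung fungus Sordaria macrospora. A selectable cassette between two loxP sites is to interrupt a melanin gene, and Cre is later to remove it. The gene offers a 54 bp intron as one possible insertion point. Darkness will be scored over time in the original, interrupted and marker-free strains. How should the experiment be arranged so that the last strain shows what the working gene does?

Colour readings arise at the end of a chain: the gene is transcribed, its RNA is spliced and translated, and the enzyme makes pigment that accumulates. The design follows from asking what each allele does to that chain.

First, the interrupted allele carries the whole cassette. In a Fusarium pigment gene, this switches expression off both from a short intron and from just upstream of the start codon. Loss of colour therefore gives no reason to prefer the intron.

Second, Cre recombines two loxP sites into one. The marker-free allele is thus the original plus at least 34 bp, and a 54 bp intron becomes at least 88 bp.

Third, retaining the donor, branch point and acceptor does not ensure that this allele works. In Fusarium, a scar in a short intron can substantially impair function with all three preserved. Folding of the scar's inverted repeats near the branch point is one possible cause, and added length is another.

Fourth, an upstream insertion leaves the intron intact under either explanation, and in Fusarium its scar can be nearly harmless. This makes position the main design choice. For Sordaria, assume that a scar at either site may cause a partial loss of function.

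Fifth, PCR reports structure, whereas the question concerns activity. Results also differ between labs, so recovery must be checked against the wild type. Since pigment accumulates, that comparison needs timing as well as final darkness.

The procedure is then to insert the cassette about 7 bp upstream of the start codon, confirm integration and colour loss, and purify the line. Apply Cre, and identify excisants with a three-primer PCR that separates all three alleles. Grow equal plugs of excisants, interrupted parent and wild type together, scoring onset and intensity. Use the upstream excisants if darkening largely returns, as expected, and make a scarless replacement if it does not.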